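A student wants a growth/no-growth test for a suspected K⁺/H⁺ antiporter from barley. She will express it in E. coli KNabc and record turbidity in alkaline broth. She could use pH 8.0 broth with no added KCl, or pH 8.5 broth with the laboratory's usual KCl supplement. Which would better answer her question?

**Which broth should she choose, and why?** She should choose the first. Added KCl lets negatives grow at pH 8.0, and compensating with pH 8.5 can stop real positives.

**What should her controls show at 24 hours?** The known K⁺ carrier RDD should grow, while empty vector and sodium-only NhaD should fail.

**How should she follow up the barley result?** The separation is established for the halophile proteins RDD and UmpAB, so a K⁺-only, low-affinity or poorly expressed plant antiporter might be missed. She should record failure as inconclusive and confirm growth with a transport assay.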